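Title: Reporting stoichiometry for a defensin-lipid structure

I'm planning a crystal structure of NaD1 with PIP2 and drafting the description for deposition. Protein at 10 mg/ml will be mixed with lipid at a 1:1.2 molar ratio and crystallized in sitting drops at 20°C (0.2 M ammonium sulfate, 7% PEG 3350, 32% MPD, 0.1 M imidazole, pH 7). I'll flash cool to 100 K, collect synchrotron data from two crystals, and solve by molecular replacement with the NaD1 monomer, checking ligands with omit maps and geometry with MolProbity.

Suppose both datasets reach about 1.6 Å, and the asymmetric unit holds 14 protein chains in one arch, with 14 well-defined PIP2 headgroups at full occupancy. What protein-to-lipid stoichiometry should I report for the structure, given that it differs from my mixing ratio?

Your two ratios measure different things. The mixing ratio describes everything put into the drop, whereas the model counts what is bound and ordered in the crystal. At 1:1.2, you supply 16.8 lipids per 14 proteins, enough to fill 14 sites with some left in solution or micelles. Errors in either stock concentration do not carry into the crystallographic count.

One thing I would consider is whether sulfate, at 0.2 M, could be impersonating lipid phosphates in the cationic pockets. To change your count, it would have to mimic an entire headgroup. At 1.6 Å, omit density for an inositol ring with three connected phosphates is readily distinguished from isolated sulfates. Occupancy does trade off against B factors, but well-defined headgroups in both datasets leave little room for substantially empty sites. Disordered acyl chains would not alter the count, since each headgroup represents one lipid.

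The other question is whether the arch exists outside the crystal. High protein concentration, 32% MPD and lattice contacts could favour a particular oligomer length, and two crystals from the same condition share those influences. That matters if you claim a 14-mer in solution or on membranes, which would need independent evidence such as crosslinking or light scattering. It cannot change the composition of the structure you are depositing.

Report 1:1 NaD1:PIP2, specifically a 14:14 complex in the asymmetric unit. You could write, "The asymmetric unit contains 14 NaD1 chains arranged in an arch, with 14 bound PIP2 molecules whose headgroups are modelled at full occupancy." Note any unmodelled acyl atoms, and give the 1:1.2 mixing ratio under crystallization conditions.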